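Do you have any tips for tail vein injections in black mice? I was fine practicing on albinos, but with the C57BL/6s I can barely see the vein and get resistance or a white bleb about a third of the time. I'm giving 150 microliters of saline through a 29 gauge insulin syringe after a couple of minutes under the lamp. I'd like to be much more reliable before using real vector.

More warming will probably help most, since two minutes rarely dilates the veins fully.

1. Use a 37 °C warming box for five to ten minutes, watching for overheating, or dip the tail in 40 °C water for a minute.
2. Wipe with alcohol and shine an LED from beneath or beside the tail to find a lateral vein.
3. Hold the tail taut over your finger, starting a third of the way up from the tip. Insert a fresh needle 2 to 3 mm, bevel up and almost parallel.
4. Press gently without aspirating. With resistance or a bleb, stop and retry nearer the body or in the other vein.

Your needle and volume are fine. Aim for nine clean injections out of ten before using vector.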